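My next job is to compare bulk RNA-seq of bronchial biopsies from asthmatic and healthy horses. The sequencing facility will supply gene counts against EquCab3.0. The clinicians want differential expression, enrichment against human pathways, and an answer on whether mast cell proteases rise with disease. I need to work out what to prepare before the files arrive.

These counts arise when software assigns reads to annotated gene models and copies each model's name onto a row. Nothing in that process tests whether the name fits the protein. In single-cell data from horse lavage, with at least one annotation of this genome, the row called RET is a top mast cell marker and is likely to be tryptase. I don't know whether my biopsies will be affected, but they contain mast cells and may share that annotation. Trusting the names could turn a protease change into a story about kinase signalling.

First, I will ask the facility for the actual annotation file, with its provider and release. The assembly name alone won't tell me which labels I have.

Second, I will look up TPSAB1, TPSB2 and RET. If tryptase is already named and counted, I can use that row for the clinicians' question.

Third, and most important, I will extract the RET protein and align it against human tryptases NP_003285.2 and NP_077078.5. I am looking for strong similarity over some 275 residues, with the His-Asp-Ser triad intact. Should it be a kinase of some 1,100 residues, its name stays, and I will search the reference with the human proteins to find tryptase.

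Fourth, I want to know where the counts come from. Bulk tissue gives me no mast cell cluster, so I will see whether the row tracks MS4A2 and FCER1A across horses. That offers only indirect support, and the sequence will carry the decision.

Fifth, I will run differential expression using stable gene identifiers and attach names afterwards. A tryptase match would not tell me which paralogue, or how many, contributed reads, so I will use the family name.

If the alignment shows tryptase, my table will say "tryptase (annotated as RET)", and I will correct its human mapping before running enrichment.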